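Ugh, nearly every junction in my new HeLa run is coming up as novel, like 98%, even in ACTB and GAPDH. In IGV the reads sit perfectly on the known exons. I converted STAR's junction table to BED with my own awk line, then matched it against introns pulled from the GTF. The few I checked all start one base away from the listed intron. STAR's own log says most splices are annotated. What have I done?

You've almost certainly got an off-by-one error in the BED conversion, and your alignments are fine. STAR's SJ.out.tab gives the first and last intron bases counting from 1, whereas BED counts starts from 0. You need to subtract one from the start and leave the end alone:

awk 'BEGIN{OFS="\t"}{s=($4==1)?"+":($4==2)?"-":"."; print $1,$2-1,$3,"J"NR,$7,s}' SJ.out.tab > junctions.bed

This also converts STAR's numeric strand codes, which would otherwise break a stranded match, and uses the unique read count as the score.

If you already subtracted one, look at the GTF side, which also counts from 1. With exons sorted by position within each transcript, the BED intron starts at the left exon's end and ends at the right exon's start minus one. One ACTB intron will show which file is wrong: if the exons end at 100 and resume at 201, STAR reports 101 and 200, and both BED files should say 100 and 200.

Then match on chromosome, start, end and strand, or use bedtools intersect -s -f 1 -r -u. Nearly all well-supported junctions should now be known. Expect a lower annotated fraction than in STAR's log, which counts splices in reads, so abundant junctions dominate. You can also cross-check with column 6 of SJ.out.tab, where 1 means annotated, although two-pass mode also gives that flag to junctions found in the first pass.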